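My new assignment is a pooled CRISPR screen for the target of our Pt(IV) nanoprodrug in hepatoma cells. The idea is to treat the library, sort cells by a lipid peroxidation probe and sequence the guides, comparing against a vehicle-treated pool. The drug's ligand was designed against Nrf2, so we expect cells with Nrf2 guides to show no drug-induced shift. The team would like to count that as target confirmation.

The sorter can't distinguish a cell lacking the target from one that never frees the payload. Nrf2 controls reductants, and Pt(IV) needs reduction. In HepG2 knockouts, one such prodrug loses its peroxidation effect while cisplatin keeps working, probably because activation slows. I need to check whether our screen has the same trap.

I'll rebuild the hit as an individual knockout and test it beside control cells with vehicle, prodrug and free cisplatin, recording baselines too. Other labs' results on cisplatin responses and glutathione requirements are mixed, so I can't borrow theirs. Two failed drugs would make me look for probe saturation or broad resistance.

A failure confined to the prodrug makes exposure the deciding measurement. At several times, I'll need total platinum in each genotype, and intact prodrug and free ligand by liquid chromatography–mass spectrometry. Normal glutathione won't excuse me, because protein cysteines may be what reduces it. Any deficit means retesting at equal active-drug exposure.

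I'll budget for that follow-up and list Nrf2 only as a candidate until it is done.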